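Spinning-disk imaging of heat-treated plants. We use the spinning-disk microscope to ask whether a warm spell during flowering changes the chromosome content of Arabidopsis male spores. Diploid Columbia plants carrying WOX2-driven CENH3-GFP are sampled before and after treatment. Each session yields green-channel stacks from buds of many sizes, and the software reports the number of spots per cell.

Most people first pick young, thin-walled spores. These lack reporter signal and typically contain an autofluorescent dot that software mistakes for a centromere.

1. Image reporter and nontransgenic bud series identically, because labs report mixed results and timing needs checking.
2. Find where the nontransgenic dot vanishes, normally at the mid-uninucleate stage, so you can reject earlier cells.
3. Keep enlarged, vacuolate, late uninucleate spores without doublets, because their single nucleus is labeled and still decondensed.
4. Count through the entire nucleus, since centromeres lie at different depths.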